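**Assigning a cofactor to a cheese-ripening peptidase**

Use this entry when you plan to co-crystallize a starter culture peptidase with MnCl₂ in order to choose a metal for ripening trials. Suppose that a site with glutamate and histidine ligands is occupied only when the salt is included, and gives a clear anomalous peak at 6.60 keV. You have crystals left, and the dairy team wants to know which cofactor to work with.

A hasty report would name manganese alone and could send the team into trials with a second metal overlooked. Sites that fill only with manganese salt can hold zinc that no one put in, and a peak at 6.60 keV does not rule that out.

1. **Record a fluorescence spectrum at about 12 keV.** This energy excites both metals. If only manganese appears, confirm it at its edge in the normal way and go to step 7.
2. **Scan the edge of each metal detected.** The scans tell you where to collect. Fluorescence comes from the whole sample, so it cannot assign a metal to your site.
3. **Collect just below and above every such edge on one crystal.** Use about 6.50 and 6.60 keV for manganese and 9.60 and 9.70 keV for zinc. This step matters most, because the jump identifies the element. Manganese gives a peak at both zinc energies, so either map alone could mislead you.
4. **Make anomalous difference maps with identical phases and resolution.** Changing either would alter the peak heights for reasons unrelated to the metal.
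5. **Bring the peaks onto one scale.** Values in σ depend on the noise in each dataset. As a first attempt, use well-ordered sulfurs and calculate A = f″(S) × site peak / mean sulfur peak. The value of f″(S) is about 0.8 electrons around the manganese edge and 0.4 around the zinc edge.
6. **Estimate each occupancy as q ≈ (A above − A below) / 3.4.** The divisor is the rise in f″, in electrons, for either metal. Round generously, since this unvalidated estimate leans on small sulfur peaks.
7. **Tell the team what occupies the site.** Their choice of trials depends on it. Report one metal when only its edge gives a jump, and a mixture when several do. If you could not make the measurements, give manganese as provisional and say that zinc is not excluded. Take every metal found at the site into the activity assays used to choose the cofactor.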